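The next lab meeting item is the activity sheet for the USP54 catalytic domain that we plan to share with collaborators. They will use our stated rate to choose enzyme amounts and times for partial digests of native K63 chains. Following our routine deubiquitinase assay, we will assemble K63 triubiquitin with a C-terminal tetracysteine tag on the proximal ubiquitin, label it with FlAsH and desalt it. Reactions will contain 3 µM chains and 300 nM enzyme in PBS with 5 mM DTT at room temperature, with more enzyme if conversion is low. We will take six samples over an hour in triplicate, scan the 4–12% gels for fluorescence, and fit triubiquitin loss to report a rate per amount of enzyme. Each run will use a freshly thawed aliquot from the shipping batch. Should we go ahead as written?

The rate must predict digestion of native chains, whereas the assay measures a tagged, labeled substrate. The decision rests on whether that number will transfer.

Several concerns are already covered. Fresh aliquots from the shipping batch represent what collaborators will receive, DTT supports the catalytic cysteine, and the linkage matches. Following triubiquitin loss also avoids having to interpret products that have lost the fluorescent end.

The label is harder to dismiss. It sits on the proximal C-terminus, away from the bonds being cut, but a linkage-selective enzyme can contact several ubiquitins, and in a trimer the tagged one may be among them. The tag, bound FlAsH or reagents surviving desalting could therefore alter cleavage. Routine use with other deubiquitinases does not establish that these are harmless to USP54. Triplicates would reproduce any bias, and adding enzyme when conversion is low could conceal it. If labeling slows cleavage, collaborators following the sheet would overdigest their chains.

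Avoiding this dependence is inexpensive. At about 26 kDa, 3 µM triubiquitin contains 3 pmol/µL × 26 ng/pmol = 78 ng/µL, so a 10 µL sample holds 78 × 10 = 780 ng, enough for Coomassie densitometry.

The assay should therefore go ahead with one change: run untagged K63 triubiquitin alongside the labeled substrate under identical conditions, quantify both by total protein staining, and put the native rate on the sheet. Cleavage of native chains is very likely, but agreement between the two rates is uncertain. If they agree, fluorescence can serve for later batches.

The sheet should also state chain length, concentration, buffer and temperature, since the rate may differ for longer chains or other conditions.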